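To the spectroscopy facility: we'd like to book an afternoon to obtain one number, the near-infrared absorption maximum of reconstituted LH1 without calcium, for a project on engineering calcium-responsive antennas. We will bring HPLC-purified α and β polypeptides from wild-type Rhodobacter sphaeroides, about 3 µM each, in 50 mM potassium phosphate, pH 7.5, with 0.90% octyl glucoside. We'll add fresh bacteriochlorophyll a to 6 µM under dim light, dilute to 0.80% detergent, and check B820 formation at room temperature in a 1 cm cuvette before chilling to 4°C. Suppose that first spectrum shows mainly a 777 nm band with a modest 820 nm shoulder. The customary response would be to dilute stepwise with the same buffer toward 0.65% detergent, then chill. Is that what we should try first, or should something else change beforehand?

A band at 777 nm comes from monomeric bacteriochlorophyll a, whether free in micelles or bound to an unassociated polypeptide. It could therefore mean either that the subunits have yet to assemble or that something prevents them from assembling, and dilution would cure only the former.

Surplus pigment would give the same band, but 3 µM of each polypeptide provides about 6 µM of binding sites, matching the pigment added. A modest concentration error would leave some monomer without making it dominant. Degradation is also a poor explanation, since the pigment is fresh and protected from light, bacteriopheophytin absorbs nearer 760 nm, and common oxidation products appear around 680 nm. Insoluble polypeptide could leave pigment unbound, but the 820 nm shoulder would indicate that some is already forming subunits, and nothing stated suggests that the rest cannot. Nor is the absence of calcium an obstacle, because wild-type Rhodobacter sphaeroides LH1 does not require it.

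That leaves the detergent. The critical micelle concentration of octyl glucoside is typically about 0.6 to 0.7%, so at 0.80% there can still be enough micelles to keep the components apart. Moving to 0.65% removes much of that micellar volume while lowering protein and pigment concentrations by only about 19%, which favors association. The β polypeptide can form an 820 nm species without α, so the shoulder alone does not prove correct pairing. However, the requested number comes from the further shift to roughly 870 nm on chilling, where residual monomer and B820 should barely affect the peak position.

The customary response is, with high confidence, the right one to try first, and nothing needs changing beforehand. Dilute stepwise with the same buffer toward 0.65%, following the growth of B820, then chill to 4°C and record the maximum once the long-wavelength band has stopped moving.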